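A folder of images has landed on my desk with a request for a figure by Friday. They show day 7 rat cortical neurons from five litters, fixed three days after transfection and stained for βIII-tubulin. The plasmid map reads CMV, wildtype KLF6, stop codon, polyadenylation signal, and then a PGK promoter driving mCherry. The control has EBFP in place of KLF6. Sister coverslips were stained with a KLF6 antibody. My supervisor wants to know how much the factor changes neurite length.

The stop codon directly after KLF6 is the detail that matters. Together with the second promoter, it tells me that KLF6 and mCherry are made independently, although they travel on one plasmid. These neurons received the untagged protein.

I looked because a red KLF6 plasmid could easily have been KLF6-2A-mCherry. That arrangement can take away most of the growth effect, despite working for the close relative VP16-KLF7. Support for this is limited and the mechanism is unsettled, but I would not have trusted an effect size from it. I would have asked for new cultures with untagged KLF6 and a separate reporter, mixed at four parts to one. Here there is no shared reading frame and no 2A, so the standard analysis applies.

First, I will look at the sister coverslips to confirm that red neurons have more KLF6 than red control neurons, as I would in any overexpression experiment.

Second, I will mask the filenames and set a common mCherry threshold. Rules for excluding dead or hopelessly overlapping cells will be fixed before I measure anything.

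Third, I will trace at least 200 red neurons per condition. I will use the βIII-tubulin channel so that reporter brightness does not decide how much of a thin process I can follow.

Fourth, I will average the lengths for each condition within each litter and run a paired comparison on those five pairs. Individual neurons do not count as independent replicates.

Finally, I will calculate 100 × (KLF6 mean/control mean) for each litter and plot all five values with their mean and standard error. The legend will give the animals' age, since the effect can be harder to detect in younger neurons.

The existing images can answer the question, and I can start on them this afternoon.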